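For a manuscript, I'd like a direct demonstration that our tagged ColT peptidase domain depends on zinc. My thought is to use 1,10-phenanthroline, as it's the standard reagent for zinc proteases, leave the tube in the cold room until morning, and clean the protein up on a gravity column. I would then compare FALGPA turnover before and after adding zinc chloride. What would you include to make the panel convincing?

I would strip with EDTA and return calcium along with the zinc. Phenanthroline inhibits this domain, but after overnight exposure the activity doesn't come back, even with both metals. After EDTA it does, provided you supply the pair. Your present design could thus appear to contradict a real zinc requirement.

Because labs report different outcomes, keep phenanthroline as a comparison and see for yourself. Use each chelator at 10 mM overnight at 4 °C, include a mock treatment, and equalize the solvents. Run the columns in 250 mM Tricine, 400 mM NaCl, pH 8.2. Incubate the eluted protein at 0.1 mg/ml for 30 minutes at 4 °C with buffer alone, 10 µM ZnCl₂, 10 mM CaCl₂ or both. Carry those additions into assays at 25 °C, and scale everything to the mock sample with both metals.

Expect an appreciable rate even without added metal. Your evidence for zinc is the gain from calcium alone to calcium plus zinc. Show both treatments, and rest the claim on whichever proves reversible.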